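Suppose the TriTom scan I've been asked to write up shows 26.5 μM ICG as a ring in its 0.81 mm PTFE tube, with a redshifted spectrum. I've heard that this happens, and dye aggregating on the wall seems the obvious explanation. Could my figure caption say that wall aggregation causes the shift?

No, that overstates it. I can say flatly that ICG in this tubing gives a ring, more evenly matched bands and a redshift of about 20 nm from the cuvette. Adsorption probably explains the ring, but the shift could reflect either wall aggregation or the dye's reaction to intense pulses.

I'll image copper and nickel sulfate alongside, multiplying each background-subtracted spectrum by copper's absorbance-to-signal ratio. If nickel matches its cuvette spectrum, I'll keep the calibration, withhold the ICG curve as a reference, and write "sample-specific shift, possibly from aggregation."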